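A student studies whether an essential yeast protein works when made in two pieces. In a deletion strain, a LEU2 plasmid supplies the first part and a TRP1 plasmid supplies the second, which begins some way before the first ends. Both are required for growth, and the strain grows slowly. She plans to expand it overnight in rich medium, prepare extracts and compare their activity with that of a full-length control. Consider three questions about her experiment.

The second piece begins before the first ends, so the plasmids share coding sequence in a strain that has much to gain from repairing the gene.

**Question 1. Why is the need for both pieces not enough to maintain the strain?**

Viability selects only for the protein's function. Recombination through the shared segment can rebuild the intact gene, making the other plasmid unnecessary. Full-length protein can appear after one night in rich medium, and the extract then understates the defect. Revertants gain on split cells by a factor of 2^[t(1/Tr − 1/Ts)], where t is time and Tr and Ts are their respective doubling times. Assumed values of two and four hours give 64-fold enrichment per day.

**Question 2. How should she grow the cells?**

Above all, she should select for both markers at every stage, including the final night. This probably works by removing recombinants that have lost a marker.

1. Make all maintenance plates, starters, precultures and main cultures with 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan.
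2. Begin at 30°C, since a weak strain may not tolerate heat or a respiratory carbon source.
3. Measure Ts in this medium and allow Ts × log2(target OD/starting OD) per stage.
4. Harvest in log phase, judged from a growth curve, and increase the volume for more material.
5. Grow the full-length control, with both markers, in the same medium.

Rich plates remain acceptable for endpoint spot tests if nothing is propagated from them.

**Question 3. How will she know that the protein stayed split?**

She should immunoblot every preparation beside the control with antibodies recognising both pieces, discarding any with full-length protein. Unexpectedly fast growth is also a warning. Checking matters because recombinants could keep both markers, and the evidence for rapid reversion is slight, with recombination its likely but unproven cause. Simply deleting the overlap may fail, because both pieces may need it for stable expression.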